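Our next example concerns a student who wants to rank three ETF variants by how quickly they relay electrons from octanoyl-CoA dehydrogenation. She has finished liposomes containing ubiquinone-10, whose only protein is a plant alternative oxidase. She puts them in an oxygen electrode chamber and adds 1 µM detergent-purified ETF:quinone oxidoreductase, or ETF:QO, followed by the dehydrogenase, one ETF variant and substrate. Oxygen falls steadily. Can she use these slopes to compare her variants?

Oxygen consumption reports electron transfer, which carries on whether or not a membrane holds protons. That matters when vesicles are supposed to make ATP. ETF:QO added to finished vesicles can impair ATP synthesis from roughly 0.5 µM, probably by making them leaky, so for that purpose we incorporate it with the other membrane enzymes before removing detergent.

Now look at what her liposomes contain. Alternative oxidase pumps no protons, and there is no ATP synthase. Nothing she measures depends on a gradient. ETF:QO binds the membrane spontaneously and reduces the quinone, and that is all she needs from it. Direct addition is the right choice, and she can use her slopes.

She therefore proceeds as in any linked enzyme assay. She keeps the vesicles, ETF:QO and dehydrogenase constant, uses equal concentrations of each variant, and subtracts the drift recorded before substrate addition. She confirms that the rate rises with ETF concentration, so that ETF is limiting, and then ranks the variants by their initial rates.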